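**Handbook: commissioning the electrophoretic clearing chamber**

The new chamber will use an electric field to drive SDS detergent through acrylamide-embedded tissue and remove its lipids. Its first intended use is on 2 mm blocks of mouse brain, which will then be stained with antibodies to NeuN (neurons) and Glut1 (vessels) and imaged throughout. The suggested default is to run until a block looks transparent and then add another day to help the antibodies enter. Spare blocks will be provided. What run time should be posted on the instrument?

1. **Test the extra day before adopting it.** In 500 µm acrylamide-embedded mouse cortex cleared in SDS at 37°C, 18-hour stains for these markers are shallower after three days than after two. If the chamber has a similar effect, the margin would cost you interior labeling.
2. **Run the chamber's own time course.** Results vary by laboratory, and two days need not suit this method. Remove matched blocks before transparency, at transparency and a day later.
3. **Wash equally, stain for 18–24 hours, and image the full depth identically.** Surfaces can conceal deeper differences.
4. **Compare background-subtracted brightness and the depth where it halves from its maximum.** Weak binding can make depth alone misleading.
5. **Post the default if it is no worse.** Otherwise, post the best shorter run that allows central imaging, since the whole block must be readable.

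A user asks, "Is a shorter run certain to give good labeling in our blocks?"

No, that isn't established for this chamber or thickness. If every adequately transparent block stains poorly inside, try a longer incubation on a spare. Adopt it if the center labels well, and otherwise cut thinner blocks.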